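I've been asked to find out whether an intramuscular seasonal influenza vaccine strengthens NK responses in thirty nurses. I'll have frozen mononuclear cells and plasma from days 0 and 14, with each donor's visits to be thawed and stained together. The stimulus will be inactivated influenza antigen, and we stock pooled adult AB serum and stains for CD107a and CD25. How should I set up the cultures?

Drift between runs would be the obvious worry, but handling both visits together takes care of it.

I'm less comfortable about putting the before and after samples into a common background drawn from people who have already met the stimulus. When a background drives a readout by itself, both samples inherit that signal. If it also replaces something the treatment changes, that part of the effect never reaches the well.

Our AB serum would be such a background. Its anti-influenza IgG would support CD107a and CD25 on day 0, while the nurses' new antibodies stayed in the freezer. Both markers could barely move, and I'd report that vaccination does nothing for NK cells. Nor can I count on CD25 to reveal T cell help, since here it depends on IgG and type I interferon, and not detectably on IL-2. Labs differ on these findings, so I'll need my own checks.

For the antibody effect, I'll test each nurse's paired plasmas on the same baseline cells, reading CD107a after six hours with split antigen. It can rise after intramuscular vaccination, but unexplained falls also occur, so I won't assume the direction.

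For the cellular effect, I'll split one serum lot, pass half through protein G, and confirm roughly 95–98% depletion by antigen-specific ELISA. I'll culture both visits for 18 hours in each serum at 10%, with and without antigen. IFN-γ will be the primary readout, stratified by cytomegalovirus status because seropositive donors may show little boost. The pilot should show that depletion lowers CD107a and CD25 while sparing IFN-γ, and that anti-IL-2 lowers IFN-γ against an isotype control.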